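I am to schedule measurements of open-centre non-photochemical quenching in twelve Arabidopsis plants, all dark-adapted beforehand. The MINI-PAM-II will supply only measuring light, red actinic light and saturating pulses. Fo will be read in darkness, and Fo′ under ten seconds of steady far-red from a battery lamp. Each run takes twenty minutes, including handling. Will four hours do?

Dark adaptation would usually be the bottleneck, but the plants will arrive ready. I do notice that I am comparing two nearly equal signals with a lamp lit for only one, so any influence of that lamp on the instrument would pass for biology. A fluorometer's own far-red source can raise its measuring intensity, lifting Fo′ and concealing quenching.

That requires the internal source to be running, however, and mine stays off. The battery lamp shares no circuitry with the measuring light, so there is no such boost to calibrate.

Twelve runs will just fill four hours. I will book that, subtract the photosystem I background as usual, and calculate (Fo/Fo′ − 1) × Fm/Fo with no far-red correction.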